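A gel chemist would assume that subtracting the initial fluorescence takes care of background. But I read that tissue matrix, used in silk gels, loses some of its own glow once peroxidase and peroxide arrive, possibly through oxidation. Crosslinking can then appear negative.

I also read about bacteria that pale their wood-derived medium, probably by degrading its ingredients. Optical density loses colour while gaining cells, so growth is understated. In both cases the background moves after the zero is chosen.

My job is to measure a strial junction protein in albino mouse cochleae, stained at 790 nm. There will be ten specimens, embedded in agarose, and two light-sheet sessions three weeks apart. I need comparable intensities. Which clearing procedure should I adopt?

My tissue could change between readings too, with the stria as the matrix or medium and the solvent as the agent. The likely error is reversed, though, giving too much protein in session two.

In pigmented mice, dibenzyl ether storage beyond one to two weeks makes the stria fluoresce at 647 and especially 790 nm, potentially above real labelling, even with stable dyes. Pigment fades meanwhile, but the mechanism is unknown, so I can't assume that albinos escape.

I'll use dibenzyl ether in two batches, starting each about three days before its session, with no rocking, and imaging within a week. Each gets a no-primary control. Reimaging the first control at session two should show whether longer storage affects albinos.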